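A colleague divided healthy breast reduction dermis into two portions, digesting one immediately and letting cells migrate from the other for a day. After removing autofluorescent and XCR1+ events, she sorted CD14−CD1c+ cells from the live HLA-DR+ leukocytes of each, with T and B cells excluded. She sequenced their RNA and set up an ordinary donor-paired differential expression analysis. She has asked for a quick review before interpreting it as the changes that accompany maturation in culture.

Her analysis can go ahead. Comparisons of digests with emigrants go wrong when the gate includes a population that stays in the tissue. That happens with total dermal CD14+ cells: the digest contributes both CD1c− macrophages and CD1c+ dendritic cells, but essentially only the dendritic cells crawl out. The missing macrophage transcripts then look like downregulation, and the remedy is to sort CD14+CD1c+ cells on each side. Reports on that split are mixed, so anyone relying on it should check what remains in their own explants.

She, however, collected CD14−CD1c+ cells both times. These are cDC2, and the CD14+ macrophages lie outside her gate in both preparations. Their failure to migrate cannot change the makeup of her samples, so no new sort or correction is needed.

She should fit the model with donor and preparation as terms, control the false discovery rate, and confirm maturation with CD80 and CD86. The usual qualifications apply: digestion may itself induce some maturation transcripts, and a day in culture affects more than maturation.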